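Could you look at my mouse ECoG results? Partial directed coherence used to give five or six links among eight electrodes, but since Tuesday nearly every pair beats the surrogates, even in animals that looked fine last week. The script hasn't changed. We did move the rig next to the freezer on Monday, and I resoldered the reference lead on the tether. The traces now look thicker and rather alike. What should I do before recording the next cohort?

Suspect the resoldered reference first, probably letting in mains hum from the freezer. Noise shared across channels can create false links that beat surrogates.

1. Compare spectra from before and after Monday. Peaks at 50 or 60 Hz and harmonics confirm hum.
2. Measure the reference lead while flexing it. Expect a steady few ohms and no shorts to neighbouring pins. Otherwise, resolder or swap the tether.
3. Record in saline with the freezer briefly off, if its contents allow. If the noise drops, move the rig back, use another circuit and ground everything at one point.
4. Rerecord a previously good mouse, and start the cohort once its five or six links return.

Repeat the affected sessions if possible. Bipolar derivations may rescue some, but notch filtering won't fix a bad reference.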